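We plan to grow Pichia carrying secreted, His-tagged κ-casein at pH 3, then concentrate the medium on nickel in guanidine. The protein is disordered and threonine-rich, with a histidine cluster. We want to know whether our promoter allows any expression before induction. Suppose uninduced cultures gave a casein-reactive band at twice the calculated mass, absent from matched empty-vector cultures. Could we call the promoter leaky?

A band like that can represent more than one molecule, because changes with opposite effects on mobility can conceal each other. Secreted casein may be cut by proteases and still run high because of O-mannosylation. Its fragments can also reach the eluate without a tag, probably by binding through native histidines.

That misleads people when their conclusion depends on the chain being whole. Yours depends only on its having been made. A casein fragment must come from expression of the casein gene just as an intact chain must, and the empty-vector comparison excludes a cross-reacting host protein. Cleavage may well occur, but it cannot create casein in a culture that expresses none.

So yes, that result would show expression without induction. Go ahead with the blot as planned, and report the leak if the band appears.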